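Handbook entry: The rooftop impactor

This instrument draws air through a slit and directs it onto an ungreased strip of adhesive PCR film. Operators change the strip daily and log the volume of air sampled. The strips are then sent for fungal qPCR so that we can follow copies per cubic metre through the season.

1. Load Microseal 'B', because the adhesive must withstand bead-beating.
2. Skip acetone or ethanol soaks, since their dried residues can yield no signal at all.
3. Transfer 3 × 1 cm of the strip itself, loosely folded to expose the deposit, into a PowerSoil Pro tube containing 800 µL of lysis buffer.
4. Beat with the strip inside, then purify. Spores need no prior release, so expect roughly the yield of pipetted spores.
5. Compare spiked strips with spores alone, because recovery needs confirming for this sampler.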